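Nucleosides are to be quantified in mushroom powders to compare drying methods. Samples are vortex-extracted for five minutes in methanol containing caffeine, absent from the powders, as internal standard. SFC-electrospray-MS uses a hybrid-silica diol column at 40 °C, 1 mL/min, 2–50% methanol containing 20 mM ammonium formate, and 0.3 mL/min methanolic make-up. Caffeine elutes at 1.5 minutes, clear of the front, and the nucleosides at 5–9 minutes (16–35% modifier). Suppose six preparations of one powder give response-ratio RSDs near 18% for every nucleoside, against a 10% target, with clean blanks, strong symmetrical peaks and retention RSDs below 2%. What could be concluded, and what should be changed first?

Nearly the same 18% scatter for every nucleoside suggests a shared source. Strong peaks and clean blanks argue against detection noise and contamination, while good shape and stable retention make a column problem unlikely. None of these shows that ionisation is steady.

What do all the ratios share? They share an extraction, and five minutes in methanol may recover polar nucleosides unevenly from a powder. It would be natural to add water or sonication first. But they also share a denominator, and an improved extraction would be wasted if caffeine itself supplied the scatter.

Is there reason to suspect it? Extrapolating back from 16% modifier at five minutes, caffeine elutes near the starting 2%. The column then delivers only a few hundredths of a millilitre of methanol per minute, with very little ammonium formate. As the carbon dioxide expands and cools, transport and spraying depend almost entirely on the make-up flow. That 0.3 mL/min may be adequate, but the nucleosides arrive with substantially more liquid and electrolyte, and among different matrix components. Being clear of the front does not mean caffeine experiences their conditions. Dividing by its area could add the same noise to otherwise precise measurements.

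So far, then, one can conclude only that the ratios miss the target, and extraction cannot yet be blamed. The existing six chromatograms can help separate the explanations at no bench cost, through the raw areas of caffeine and of each nucleoside, allowing for sample mass.

I would examine those before altering the preparation. If nucleoside areas meet the target while caffeine varies widely, replace caffeine with a standard eluting among the analytes, ideally isotopically labelled nucleosides. If caffeine is steady and the nucleosides rise and fall together, work on powder homogeneity and extraction instead. If both vary independently, caffeine is still failing as a reference and should go first. The internal standard is the change I expect to make, and the drying comparison should wait until repeatability reaches 10%.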